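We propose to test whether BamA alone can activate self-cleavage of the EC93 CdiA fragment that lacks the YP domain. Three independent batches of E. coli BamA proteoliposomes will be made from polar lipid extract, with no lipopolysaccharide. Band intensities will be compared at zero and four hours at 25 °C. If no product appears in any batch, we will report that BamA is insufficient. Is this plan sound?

A product band arises only when the proteins work and the surrounding lipid permits cleavage. Polar extract, although reliable for Bam-catalysed barrel folding, can give no detectable cleavage with functional BamA and CdiA. The plan is therefore unsound, since three blank batches could all reflect the lipid.

We will instead prepare each batch in DMPC (14:0 phosphatidylcholine), alongside empty liposomes. The expected cleavage is over 70% with BamA against a background near 10%. Sufficiency will be judged from that paired difference, and no negative conclusion will be drawn from extract.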